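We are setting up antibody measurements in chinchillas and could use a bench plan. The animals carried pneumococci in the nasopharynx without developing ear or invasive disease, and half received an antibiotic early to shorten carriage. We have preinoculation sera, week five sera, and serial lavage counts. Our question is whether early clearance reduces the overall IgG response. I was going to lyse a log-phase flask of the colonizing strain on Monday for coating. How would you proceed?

Start a biofilm dish a day ahead of that flask, and run every serum against both lysates. Your animals encountered pneumococci growing as aggregates and biofilms, whose proteins differ substantially from those of log-phase cells. With flask lysate alone, both groups could read low and you could wrongly conclude that treatment leaves the response intact.

The benefit depends on the strain forming good biofilms, so check that this week. Wash and dry 24-hour cultures, stain with 0.1% crystal violet, rinse, extract with acidified ethanol, and measure at 595 nm. Add a strong former if yours is poor.

For antigen, inoculate Todd-Hewitt broth containing 0.5% yeast extract at 1:100 in a 100 mm polystyrene dish. After 24 undisturbed hours at 37°C in 5% CO₂, pour off the medium and give two gentle PBS washes. Recover the layer in 1 mL PBS and spin it down. Take the flask cells at an optical density of 0.3–0.5.

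Treat the pellets alike, lysing at 37°C until clear in Tris-buffered saline with 1% Triton X-100 plus deoxycholate and SDS. Quantify by BCA and compare loading on a stained gel. Coat each at 2 µg/mL in PBS overnight at 4°C, with minimal, equal detergent carryover.

Using a detection reagent verified for chinchilla IgG, titrate around 1:1,000 to find an unsaturated dilution. Preinoculation sera should be low on both coatings, and an unencapsulated derivative will help show what capsule contributes.

Present both readouts beside the lavage counts, which tell you whether treatment really reduced exposure. Include each animal's biofilm signal divided by its broth signal, after background subtraction, and mark the ratio as unreliable when broth readings approach background.

This extends modest evidence to another host, and a dish only approximates the nose. Your untreated animals will show whether the advantage holds in chinchillas.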